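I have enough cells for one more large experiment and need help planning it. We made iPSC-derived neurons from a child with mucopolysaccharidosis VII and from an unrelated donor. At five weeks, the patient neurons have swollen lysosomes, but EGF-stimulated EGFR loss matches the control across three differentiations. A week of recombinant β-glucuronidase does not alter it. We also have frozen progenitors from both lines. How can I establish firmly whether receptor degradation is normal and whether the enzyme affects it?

Most people would first add EGFR replicates or finer time points. That would only sharpen your answer about EGFR. Neurons with this disease can degrade it normally yet fail to degrade the coxsackievirus and adenovirus receptor (CAR), which enters by a route requiring lipid rafts, actin and dynamin. β-Glucuronidase can correct that failure, so spend your cells on measuring the two together.

1. Plate control, patient and enzyme-treated patient neurons for both receptors. Thaw progenitors for a stage comparison, but give neurons priority, since patient progenitors can degrade both normally.
2. Apply EGF to one set of wells and recombinant canine adenovirus type 2 fiber knob protein, which triggers CAR uptake, to another. Bind each at 200 ng/mL for 15 minutes at 4°C, then synchronize entry with ligand-free medium at 37°C.
3. Lyse at 0, 0.5, 4 and 24 hours for EGFR, and at 0, 0.5 and 2 hours for CAR. These starting conditions suit progenitors, so pilot them in a few control neuron wells. Aim to lose roughly half the CAR or more.
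4. Immunoblot and compute 100 × (receptor/actin at each time) ÷ (receptor/actin at time zero). Assess disease and enzyme effects for each receptor on its own.
5. Stain for receptor and LAMP1, starting around 30 minutes, to check lysosomal delivery. Whole-cell blots cannot tell blocked entry from blocked digestion, so add surface labeling and a lysosomal inhibitor control if wells allow.
6. Probe the lysates for LC3-II, which may be raised in patient neurons and fall with enzyme.

If patient neurons retain CAR while losing EGFR, report a cargo-selective endolysosomal defect. If treated neurons lose CAR again, report rescue for that receptor. The evidence behind this expectation is limited, and entry route has not been proved to be the cause. Your lines also differ in genetic background, so confirm any difference later with an isogenic control or additional patients.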